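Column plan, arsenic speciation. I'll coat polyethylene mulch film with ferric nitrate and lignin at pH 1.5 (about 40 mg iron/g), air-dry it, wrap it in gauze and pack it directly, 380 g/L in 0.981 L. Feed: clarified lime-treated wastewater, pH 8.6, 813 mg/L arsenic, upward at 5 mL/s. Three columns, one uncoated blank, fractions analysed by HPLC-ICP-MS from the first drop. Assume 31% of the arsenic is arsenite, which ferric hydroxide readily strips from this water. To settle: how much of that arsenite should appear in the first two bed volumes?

Two bed volumes is 1.96 L, about 6.5 minutes of flow, carrying roughly 490 mg of arsenic as arsenite at 252 mg/L. Removing it requires ferric hydroxide at a suitable pH. Could protons released by arsenic binding spoil that? Total arsenic is only about 21 mmol, so that source is minor beside the coating itself.

The 373 g of film carries about 15 g of iron, or 0.27 mol, dried from pH 1.5 without neutralising or rinsing. Much will remain as soluble, acidic ferric nitrate, able to release up to roughly 0.8 mol of protons. Clarified wastewater probably offers only a few millimoles of alkalinity per litre. The first water through will therefore dissolve iron and fall to around pH 2, where little hydroxide forms and neutral arsenite is poorly retained.

I should neutralise the coating and rinse until pH and dissolved iron settle before packing. As planned, expect most of the arsenite in the first two bed volumes, approaching the blank, in acidic, iron-rich effluent.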